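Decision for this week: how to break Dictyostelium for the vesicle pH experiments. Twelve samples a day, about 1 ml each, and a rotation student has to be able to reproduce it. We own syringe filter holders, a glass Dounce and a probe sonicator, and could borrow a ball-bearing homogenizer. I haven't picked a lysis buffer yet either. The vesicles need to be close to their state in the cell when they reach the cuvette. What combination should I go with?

Go with filter lysis through 5 µm track-etched polycarbonate membranes in a cold, low-salt sucrose buffer. It takes seconds, is well established for Dictyostelium, and depends little on the operator.

Start with 210 mM sucrose, 20 mM HEPES adjusted to pH 7.3 with Tris, 6 mM K2SO4, 6 mM NaCl, 1 mM MgCl2, 0.5 mM EGTA, 1 mM DTT and EDTA-free protease inhibitors. Avoid adding KCl or KOH, since above roughly 25 mM monovalent ions these vesicles can clump and lose acidity, probably by exchanging protons for cations. This may not hold in every lab, so check pH and clumping once with and without 50 mM KCl at matched osmolarity.

Wash the cells, resuspend at about 5 × 10⁷ per ml, and push them steadily through two stacked membranes in a chilled holder. Use fresh, prewetted membranes each time, and choose 13 mm holders if you have them to limit losses. Check for at least 80% breakage by phase contrast, adding a second pass if needed, then fix that number for everyone.

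Spin at 800 g for five minutes and use the supernatant directly, as pelleting can damage vesicles. Their pH starts drifting at lysis and may not recover, so include 1 to 2 mM MgATP in both lysis and cuvette buffers, unless you want to watch ATP start acidification. Stagger the samples so each waits the same short time.

Borrow the ball-bearing homogenizer if filters clog or breakage stays poor. It is gentle and reproducible, but needs cleaning between samples. The Dounce breaks these cells inefficiently and varies between hands, and sonication ruptures vesicles. Before committing, have the student and you each run three samples from one flask.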